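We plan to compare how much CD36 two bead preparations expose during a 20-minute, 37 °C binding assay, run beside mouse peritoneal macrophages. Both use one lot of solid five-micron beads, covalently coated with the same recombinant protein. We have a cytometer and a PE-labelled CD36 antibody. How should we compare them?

Different background fluorescence is the usual worry, but your beads share a lot.

You do want one surface reading to represent a later, warmer period, which fails when molecules move in and out of view. Small MHCII+CD206+ peritoneal macrophages stain lower for CD36 on ice than large residents yet take up more fatty acid. MHCII-high cells gain surface CD36 on warming, probably from an internal store.

That requires somewhere to hide the receptor and machinery to move it. Solid beads with covalently attached protein have neither, so ordinary cold staining will do. Stain equal bead numbers on ice with saturating antibody, wash, gate single beads and compare background-subtracted median fluorescence. The brighter preparation exposes more CD36.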